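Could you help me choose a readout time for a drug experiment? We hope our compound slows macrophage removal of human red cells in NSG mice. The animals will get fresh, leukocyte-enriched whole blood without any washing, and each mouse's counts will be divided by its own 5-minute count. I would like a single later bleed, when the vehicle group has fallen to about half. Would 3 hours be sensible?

At 3 hours your vehicle group will probably read above 100%. Human cells begin leaving the circulation almost immediately, so your denominator is measured at a low point. With your preparation, counts then climb for 2–4 hours, apparently as held cells are released. A drug that reduced early sequestration could raise the denominator and even look harmful.

Switch to leukoreduced packed red cells, which decline without that rebound. Give weight-matched mice about one billion cells in 200 µl, with about 20 µl of washed fluorescent mouse red cells mixed in. Measure the human-to-tracer ratio in the mixture, and take the baseline at a fixed 2–3 minutes. Divide each blood ratio by the injected ratio, and compare treatments on that recovery.

Choose your readout from a vehicle-only pilot. Expect half the baseline at roughly 4 hours, but sample from 1 to 9 hours, because the timing varies and supporting data are sparse. If you must keep whole blood, sample densely from 1 minute, and do not interpret a lone 3-hour value as clearance.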